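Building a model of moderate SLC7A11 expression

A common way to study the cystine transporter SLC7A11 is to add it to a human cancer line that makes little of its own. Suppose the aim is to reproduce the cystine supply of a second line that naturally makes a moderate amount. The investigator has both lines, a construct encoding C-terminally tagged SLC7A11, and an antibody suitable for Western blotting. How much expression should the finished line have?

It should have as much as it takes to reproduce the reference line's measured cystine uptake. Among unmodified lines, SLC7A11 abundance broadly tracks uptake, which makes equal bands a tempting goal. However, a low-expressing human cancer line given the tagged transporter can need more protein than a naturally moderate line to import similar amounts. Equal bands can therefore leave the model short of activity.

First, measure uptake in unstressed parental and reference cells. A workable assay uses 12-well plates and medium containing 5 µM cystine and 0.04 µCi of [14C]cystine. Normalise counts to lysate protein, and confirm specificity with the inhibitor erastin. Moderate lines take up roughly two to five times as much as low lines, but the measured reference value sets the target.

Next, generate several expression levels, including one with a band stronger than the reference. The extra protein required is not established, so assay each candidate alongside the reference. Select and label the finished line by its uptake, even when its band is the heavier of the two.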